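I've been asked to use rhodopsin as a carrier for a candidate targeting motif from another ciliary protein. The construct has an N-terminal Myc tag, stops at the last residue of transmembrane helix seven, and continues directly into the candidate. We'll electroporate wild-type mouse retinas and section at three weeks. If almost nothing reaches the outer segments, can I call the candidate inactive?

The cut is meant to remove only an address, but neighbouring functions share parts, and one deletion can disable several. Legionella lacking the export adaptor IcmS also lose a core secretion component in stationary phase, so even cargo that needs no adaptor appears to depend on it.

What else does my cut take? It removes the lysine just past the helix, which probably anchors that end in the membrane. Without it, rhodopsin stays in the endoplasmic reticulum even with its own motif attached, so I could discard a good candidate.

A negative would therefore be inconclusive, because exit may need both lysine and motif. I'll compare the bare truncation with versions adding the candidate, the native lysine, and both. Rescue only with both, even if partial, would suggest that the junction had hidden a working motif.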